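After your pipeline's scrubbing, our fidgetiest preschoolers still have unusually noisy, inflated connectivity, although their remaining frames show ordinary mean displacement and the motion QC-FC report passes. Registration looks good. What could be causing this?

Most likely, those children have too few frames left. Short series give noisy correlations with more extreme values, and QC-FC based on the surviving frames' displacement can miss that. Rerun it against scrubbed frame count and proportion retained, aiming by convention for over 95% overlap with each permutation null. If either fails, revisit denoising, then exclusions, and recheck.

Plot edge spread against retained minutes, then apply a fidgety child's censoring mask to a still child's run and redo the denoising. If that reproduces the problem, require about five clean minutes, match frame counts, and check that filtering and regression leave enough degrees of freedom. Pool runs or rescan children who fall short.

If edges are instead shifted mostly positive, suspect lingering motion or breathing artefacts. Look for brain-wide bands in carpet plots, censor one frame before and two after each movement, and try global signal regression. Also make sure spikes are removed or interpolated before filtering, which otherwise spreads them into good frames.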